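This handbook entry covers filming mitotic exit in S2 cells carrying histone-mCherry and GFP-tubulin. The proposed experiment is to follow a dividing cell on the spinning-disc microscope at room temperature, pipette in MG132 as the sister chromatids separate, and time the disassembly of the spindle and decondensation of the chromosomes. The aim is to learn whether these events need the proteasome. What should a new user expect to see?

Dose earlier, and expect onset-dosed cells to exit. At 25°C, 20 µM MG132 at onset doesn't stop S2 cells, probably because inhibition develops too slowly. Try this first:

1. Mark many metaphase cells in drug-free medium, since some will arrest in metaphase.
2. Image one round at 25°C, then add 20 µM MG132, with a vehicle dish for comparison.
3. Plot outcome against time from dosing to anaphase, to check your window.
4. Keep cells entering anaphase 30–60 minutes after addition, because these arrest there for hours.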